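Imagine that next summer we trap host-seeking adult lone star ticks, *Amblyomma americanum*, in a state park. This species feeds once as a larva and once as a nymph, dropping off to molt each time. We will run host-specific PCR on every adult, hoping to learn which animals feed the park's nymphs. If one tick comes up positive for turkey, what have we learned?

We have a host, but no date for the meal. In another tick, *Ixodes ricinus*, reared on membrane feeders in the laboratory, the larval host's DNA turns up in some adults. Should lone star ticks behave likewise, that turkey could have fed a larva. Results are not uniform across labs, so you would test lone star adults fed different known blood at each stage, with controls that never received the larval blood. Until that test shows plenty of nymphal hosts and no larval ones, write "turkey, larval or nymphal meal, stage unresolved."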